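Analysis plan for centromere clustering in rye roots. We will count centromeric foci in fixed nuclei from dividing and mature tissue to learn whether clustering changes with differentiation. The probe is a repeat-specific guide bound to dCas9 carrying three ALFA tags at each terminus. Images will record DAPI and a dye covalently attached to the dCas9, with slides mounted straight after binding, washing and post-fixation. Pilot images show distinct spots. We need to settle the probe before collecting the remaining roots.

Most people would first try the protein already in stock, and that is right here. Three tags per end become a handicap when the image comes from an anti-ALFA minibody and a secondary antibody, because six per end would then give about twice the signal. Our fluorescence comes from dye attached directly to dCas9, so extra ALFA copies would contribute no light. We will keep the existing construct, image both tissues with identical settings, confirm that no-guide slides lack foci, and compare spot counts per nucleus.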